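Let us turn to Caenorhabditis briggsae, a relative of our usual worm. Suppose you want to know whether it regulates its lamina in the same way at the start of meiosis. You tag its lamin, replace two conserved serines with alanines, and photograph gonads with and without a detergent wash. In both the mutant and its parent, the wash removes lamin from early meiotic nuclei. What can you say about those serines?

You cannot dismiss them yet. Phosphorylation elsewhere may permit extraction without supporting lamin's normal movement inward, so measure the unwashed gonads. In single equatorial confocal planes, divide rim by interior intensity, subtracting background from both. Then divide each gonad's average transition-zone ratio by its average mitotic ratio, and compare genotypes across gonads. If the parent falls below one while the mutant stays nearer one, those serines contribute despite the normal washout. This reasoning rests on a few C. elegans mutants, so first confirm the drop in your own species.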